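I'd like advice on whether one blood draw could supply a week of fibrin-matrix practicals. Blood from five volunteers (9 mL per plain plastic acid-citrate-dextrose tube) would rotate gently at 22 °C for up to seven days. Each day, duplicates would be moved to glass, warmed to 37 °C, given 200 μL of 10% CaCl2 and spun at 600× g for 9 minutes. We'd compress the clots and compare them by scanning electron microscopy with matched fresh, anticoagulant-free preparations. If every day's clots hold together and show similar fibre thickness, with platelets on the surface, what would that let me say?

Rotation against plastic for a week could cost platelets through adhesion, clumping and ageing. However, plastic activates clotting weakly, while citrate and mild acidity restrain aggregation, and gentle mixing at 22 °C suits platelets. Losses would have to be nearly complete to matter, because the fibres come from plasma fibrinogen, which is fairly stable, and even platelet fragments support thrombin generation. Widespread loss is unlikely, and surface platelets would argue against it.

The additives and glass also affect clotting. Dextrose feeds the cells but yields lactate, and falling pH, together with declining factors V and VIII, may slow coagulation. The calcium dose, roughly 140 to 180 μmol per tube, is comparable to the citrate present and should restore clotting, while glass supplies contact activation. Older samples may therefore need longer to set. Altered calcium and thrombin levels can shift fibre thickness, but the fresh comparison would reveal a substantial shift. Compression and drying also alter fibres, though they act on both preparations.

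The stated result would support using one draw for a week of practicals: blood stored this way still forms cohesive, platelet-bearing fibrin matrices, with similar fibre thickness across days and, if the controls match, similar to fresh clots. It would not establish platelet viability, growth-factor release, equal mechanical strength or suitability for clinical use. Keep separate tubes sealed until their day of use and record setting times for the class schedule. Daily 9 mL duplicates require about 126 mL per volunteer, plus fresh controls.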